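A microscopist would expect nuclei in nearly salt-free water to swell, if anything. Yet fixed nuclei plunged into acidified water for DNA imaging shrink substantially. Nobody has established why, and distances measured inside them come out too short.

A biochemist might equally trust 1% formaldehyde because cells tolerate it. Purified proteins, however, can aggregate in it within minutes and appear oversized in X-ray scattering. In each case a reasonable treatment changes the dimensions being sought, as comparison with an untreated control reveals.

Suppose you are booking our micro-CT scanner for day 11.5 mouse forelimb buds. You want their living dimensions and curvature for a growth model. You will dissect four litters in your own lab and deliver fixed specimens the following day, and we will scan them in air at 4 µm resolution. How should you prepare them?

We will see your tissue only after its chemical baths, which can extract water and pull soft structures out of position. Your buds occupy the place of the nuclei or proteins, and your fixative that of the acid or cross-linker. Those examples cannot give the direction of error, but embryonic heads suggest shrinkage, which would make your model understate outgrowth.

At day 10.5, heads given formaldehyde and then Bouin's can end up 26–27% smaller in linear size. A stock 10–20% allowance falls short, and the correction is division by about 0.735. Formaldehyde–glutaraldehyde mixtures lose roughly 2–8%, but with only 1% glutaraldehyde, heads can deform in air, possibly by sagging.

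We suggest trying overnight 4% formaldehyde with 5% glutaraldehyde, followed by an hour in iodinated contrast agent. Reports from other labs are inconsistent, and limbs may differ from heads. Photograph trial buds submerged and identically positioned when fresh, fixed and scanned. Derive your own size factor, and confirm that curvature survives before committing the remaining litters.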